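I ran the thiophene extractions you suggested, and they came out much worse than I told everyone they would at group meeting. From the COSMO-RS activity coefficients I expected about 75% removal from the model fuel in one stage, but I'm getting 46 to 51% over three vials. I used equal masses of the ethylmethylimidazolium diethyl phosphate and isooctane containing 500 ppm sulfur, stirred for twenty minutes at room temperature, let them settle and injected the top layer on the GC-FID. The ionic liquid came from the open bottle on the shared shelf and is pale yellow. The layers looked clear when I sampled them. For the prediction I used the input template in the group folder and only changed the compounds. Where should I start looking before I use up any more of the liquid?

Start with the prediction, because about 50% in one stage is reasonable for this kind of ionic liquid. My best bet is a mix-up between mole and mass fractions. The ratio of activity coefficients, fuel over ionic liquid, gives a mole fraction partition coefficient. Multiply it by 114/264, the molar mass ratio, to get the mass-based K. At equal masses, removal is K/(1 + K), so an unconverted value of 3 turns your 75% into 56%, close to what you measured.

Check the template's temperature, parametrization and ion convention too. If it counts the ions separately, halve thiophene's activity coefficient in the ionic liquid before converting, which raises predicted removal. A remaining factor of two in K is ordinary COSMO-RS error.

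Next comes water, since this liquid is very hygroscopic and extracts less when wet. Run a Karl Fischer titration, and if it shows more than about 0.5%, dry a gram overnight under vacuum at 70 °C and repeat. Pale yellow is normal.

Twenty minutes may also be short for a viscous liquid. Stir an existing vial hard for another hour, tightly capped, and reinject alongside a fuel-only control.

If neither changes the result, report your measured K of about 1. Two stages with fresh liquid should give you 75%, and you can regenerate the used portions by heating under vacuum.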